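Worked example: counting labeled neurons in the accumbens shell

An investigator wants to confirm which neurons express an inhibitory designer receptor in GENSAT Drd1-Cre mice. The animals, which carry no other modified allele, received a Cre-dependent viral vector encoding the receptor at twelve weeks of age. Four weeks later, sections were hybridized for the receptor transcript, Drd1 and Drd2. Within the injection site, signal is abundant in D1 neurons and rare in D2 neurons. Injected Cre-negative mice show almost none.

Most people would simply compare the positive fractions of D1 and D2 neurons, and here that is correct. The comparison becomes unsafe when this driver is bred to a floxed gene. An inherited allele is exposed to Cre throughout development, and most shell D2 neurons can lose its mRNA, so Cre-negative and germline-null references are needed. This vector arrived in adulthood, beyond the reach of earlier Cre activity, and no endogenous gene was deleted. Count both populations within the injection site and report expression as D1-selective.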